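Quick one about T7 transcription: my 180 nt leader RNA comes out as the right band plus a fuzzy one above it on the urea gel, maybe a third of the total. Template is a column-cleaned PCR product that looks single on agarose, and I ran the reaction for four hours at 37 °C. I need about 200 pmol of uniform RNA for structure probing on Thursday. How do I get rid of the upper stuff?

Gel-purify the correct band, which is your surest route to Thursday. The fuzz is most likely 3′ extension, where accumulated RNA folds back and T7 extends it during long reactions. You only need about 12 µg, so your existing prep may suffice if you have around 40 µg total.

- First, heat a little at 95 °C for three minutes in formamide with EDTA and run it on a hot gel. If the fuzz disappears, it was just incompletely denatured RNA.
- If you need more, transcribe 100 to 200 µl for only 60 to 90 minutes with half the polymerase, then treat with DNase.
- Run a 6% urea gel with wide wells, until the xylene cyanol nears the bottom. Cut tightly, favouring the lower part of the band. UV-shadow only a guide lane, since photodamage causes false probing stops.
- Crush and soak overnight at 4 °C in 0.3 M sodium acetate with 1 mM EDTA, filter and ethanol-precipitate. Expect about half back.

Start by Tuesday so you can check an aliquot, and refold before probing by heating without magnesium, cooling, then adding it for 20 minutes at 37 °C.

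If shorter reactions don't help, check the template on acrylamide for longer products. For future preps, 2′-O-methyl groups on the reverse primer's two 5′ nucleotides reduce untemplated additions.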